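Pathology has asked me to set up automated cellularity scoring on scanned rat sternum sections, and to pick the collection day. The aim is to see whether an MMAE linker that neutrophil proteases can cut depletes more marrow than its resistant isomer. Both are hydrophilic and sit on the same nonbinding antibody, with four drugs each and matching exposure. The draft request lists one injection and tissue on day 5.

My scanner can only measure damage that has already happened. Day 5 injury seems mostly to reflect hydrophobicity, which is matched here, while cleavage appears to take its toll cumulatively. Identical early slides could therefore be a false negative. I will request 10 mg/kg intravenously on days 1, 8, 15 and 22, alongside vehicle, and compare the conjugates in sternum and femur collected on day 29. Support for that timing is slim, so I will check it with neutrophil and reticulocyte counts on days 8 and 22, before dosing, and at necropsy.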